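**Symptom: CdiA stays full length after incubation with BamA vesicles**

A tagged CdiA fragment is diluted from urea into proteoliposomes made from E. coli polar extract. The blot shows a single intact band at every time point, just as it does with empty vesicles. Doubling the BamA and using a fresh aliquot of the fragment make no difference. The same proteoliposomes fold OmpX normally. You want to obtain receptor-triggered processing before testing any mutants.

**Remedy:** Remake the vesicles with DMPC (dimyristoyl phosphatidylcholine) before repurifying either protein. OmpX folding shows that BamA works as a catalyst, but CdiA seems to need it only for docking and has its own bilayer requirements. Avoid unsaturated or longer-chain phosphatidylcholines as substitutes. Hold the reaction at 25 °C for four hours and measure cleaved/(cleaved + uncleaved). Well over half should be processed, while empty DMPC vesicles should give only about a tenth. Keep that control and compare other lipids if your construct behaves differently, since the evidence covers a single fragment.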